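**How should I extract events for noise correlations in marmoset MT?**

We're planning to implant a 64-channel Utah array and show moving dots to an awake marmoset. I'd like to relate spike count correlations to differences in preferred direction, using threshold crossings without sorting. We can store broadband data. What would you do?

**Best answer:** Begin by whitening across channels: multiply the high-passed voltages by C^(−1/2), where C is their background covariance, then threshold. In macaque V1, skipping this leaves many Utah array crossings coincident within ±0.5 ms across electrodes, and correlations are higher overall. Whitening largely removes the coincidences with little change to most channels' rates or waveforms.

The effect isn't established in marmoset MT, so check your coincidences against spike times jittered by a few milliseconds, before and after whitening. Store the broadband data and make whitened detection your starting pipeline.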